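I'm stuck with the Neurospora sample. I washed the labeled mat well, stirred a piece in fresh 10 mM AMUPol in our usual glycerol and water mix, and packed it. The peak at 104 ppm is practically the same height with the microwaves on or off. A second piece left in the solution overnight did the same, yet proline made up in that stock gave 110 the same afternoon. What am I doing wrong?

Most likely the AMUPol isn't getting into the dense, partly water-repellent wall. Stirring or soaking mycelium can give no enhancement however long you wait. Your proline result clears the stock and instrument.

Grind about 5 mg of blotted mat in 50 microliters of your 10 mM solution for 10 to 15 minutes in a chilled mortar, then pack and freeze promptly. At 104 ppm, look for enhancement in the tens and buildup within a few seconds. The time needed may differ for Neurospora, so regrind if it falls short. If native structure matters, compare conventional spectra before and after grinding.

The other candidate is live mycelium reducing your AMUPol. To tell them apart, look at the glycerol peaks near 63 and 73 ppm, if you can distinguish them from the labeled carbohydrate. Strongly enhanced solvent means poor access, while unenhanced solvent suggests lost radical. EPR of the packed sample is more direct, as reduction leaves a weak signal or sharp monoradical lines.

If radical is being lost, inactivate a fresh piece at about 80 °C for 15 minutes, wash out the released reductants, blot well and grind as above. Compare its spectrum with your existing one for heat damage.

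If you need intact cells, tease the blotted mat apart, mix on ice with 30 to 40 mM radical and freeze within five minutes, though the wall may stay unenhanced. If reduction persists, pretreat with a few millimolar N-ethylmaleimide to block thiols, at the cost of viability, or fall back on isolated, washed walls.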